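In unstimulated mouse dermal fibroblasts and human U937 cells, the standard RIPK3 kinase inhibitor GSK′872 at 20 µM gives no detectable RIPK3 shift in a western blot cellular thermal shift assay (CETSA), although it binds the purified kinase domain. CETSA infers binding from changes in a protein's heat stability, so reading unchanged RIPK3 as unbound could make an inhibitor of both RIPK1 and RIPK3 look RIPK1-selective.

Binding may barely alter RIPK3's stability in cells, or coarse western blot measurements may miss a real shift. Either way, a negative result is uninformative when the positive control does not respond.

To test RIPK3 binding, use purified kinase domain, where GSK′872 responds for both species. This establishes binding outside cells only.

1. Mix 10 µg mouse or 6.5 µg human protein with SYPRO Orange dye in 25 µl. Titrate your compound threefold down from 30 µM, with vehicle and 30 µM GSK′872 as controls.

2. Heat from 25 to 80 °C at 1 °C per minute and compare melting temperatures.

3. Confirm with a kinase activity assay. A workable ADP-Glo recipe for mouse RIPK3 uses 10 nM enzyme and 10 µM ATP for four hours, with 1 µM GSK′872 defining full inhibition.

A compound that neither shifts nor inhibits purified RIPK3, while GSK′872 does both, probably does not target that domain.

CETSA still works for RIPK1, which Nec-1s stabilizes in these fibroblasts and GSK′481 stabilizes in U937. Workable conditions are 20 µM compound for one hour, then three minutes of heating across 44–52 °C. GSK′872 also remains a valid control for blocking RIPK3 phosphorylation when the fibroblasts are stimulated to undergo necroptotic cell death. However, inhibiting RIPK1 upstream removes that signal too.

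Whether the RIPK3 shift is missing with other cell lines, CETSA formats or inhibitors isn't established, so check before relying on CETSA there. Treat your cells in triplicate for one hour with vehicle, a RIPK1 reference inhibitor (Nec-1s for mouse, GSK′481 for human), or your intended RIPK3 control (20 µM for GSK′872). Heat for three minutes and quantify both proteins' soluble bands. For RIPK3, start with 49–57 °C for mouse or 45–53 °C for human, extending the range to cover both proteins' whole melting curves.

If RIPK3 shifts reproducibly, keep that control and use CETSA, but confirm negatives with purified protein. If neither protein shifts, fix the assay first. If only RIPK1 shifts, treat RIPK3 negatives as uninformative and decide binding with purified protein.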